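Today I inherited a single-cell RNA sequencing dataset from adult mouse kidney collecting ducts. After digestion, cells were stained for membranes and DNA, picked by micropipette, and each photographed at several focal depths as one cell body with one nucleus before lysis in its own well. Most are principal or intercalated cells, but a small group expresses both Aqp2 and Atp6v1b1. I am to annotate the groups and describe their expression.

My instinct is to cluster, find markers and label as usual, although the mixed group makes me pause. Principal and intercalated cells are neighbors, and in a droplet run they could have stayed joined through digestion and sorting. The loading-based doublet rate would miss that, and I would need to compare the group with a synthetic mixture of its parents.

Here, though, every library came from an object seen to have one body and one nucleus. Attached pairs were excluded before lysis, so I have no reason to assume a high doublet rate, and doing so could cost me real cells.

I will filter on library size, detected genes and mitochondrial fraction, and make the routine checks for plate effects and background RNA. Then I will normalize, cluster and test for differential expression. If the small group passes ordinary quality control, I will keep it and describe it as cells co-expressing principal and intercalated markers. Whether they are changing from one type into the other is a separate question for lineage tracing.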